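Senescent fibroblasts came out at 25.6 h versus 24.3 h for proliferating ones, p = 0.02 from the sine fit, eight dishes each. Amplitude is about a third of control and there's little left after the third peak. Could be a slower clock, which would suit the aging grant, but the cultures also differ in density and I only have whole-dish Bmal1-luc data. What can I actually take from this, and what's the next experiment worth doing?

You can say that the senescent cultures have a weaker population rhythm and a longer fitted period, but a slower clock is only suggestive. With three fading peaks, baseline drift, a changing waveform or a different response to synchronization could produce 1.3 hours, and the p value doesn't account for that bias. Low density also weakens fibroblast rhythms, and whole-dish data can't separate weak cellular clocks from good ones drifting apart.

Start by refitting both groups with a damped sine over the same window, omitting the first day and expressing amplitude relative to mean signal. In weak rhythms, even the direction of an effect can depend on the estimator, so also measure intervals between peaks, troughs, and rising and falling mean crossings. Test each method separately, using one period per dish and correcting for multiple comparisons, and report all five. If significant differences oppose each other, the effect is unresolved. A real 1.3 hour difference should widen the lag by about 2.6 hours between the first and third peaks, while a constant lag indicates a phase difference.

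The next experiment I'd do compares senescent, proliferating and quiescent cells at two or three matched densities, since the quiescent group separates senescence from simply not dividing. Synchronize with 100 nM dexamethasone, record in identical medium, count cells at the end, and repeat with three independent preparations.

If the difference survives, single-cell imaging for five to seven days is worth arranging, because it distinguishes slowing from desynchrony. For the grant, "dampened rhythms with preliminary evidence of period lengthening" is defensible if the methods agree in direction, and the imaging makes a natural aim.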